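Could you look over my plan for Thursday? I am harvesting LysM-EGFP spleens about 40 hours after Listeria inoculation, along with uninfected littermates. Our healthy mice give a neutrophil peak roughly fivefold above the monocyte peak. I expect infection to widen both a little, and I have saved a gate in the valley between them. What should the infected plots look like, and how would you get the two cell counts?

Count by surface markers, and expect the infected EGFP histograms to lie largely on top of each other. Once splenic Listeria infection is established, your fivefold ratio should fall toward one, so the saved gate would misassign cells.

Within CD11b-positive cells, count Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes. Then overlay their EGFP at identical settings, confirming that the uninfected littermates separate. Evidence is too sparse to promise an exact overlap at 40 hours. If yours is substantial, call anything identified by green alone myelomonocytic.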